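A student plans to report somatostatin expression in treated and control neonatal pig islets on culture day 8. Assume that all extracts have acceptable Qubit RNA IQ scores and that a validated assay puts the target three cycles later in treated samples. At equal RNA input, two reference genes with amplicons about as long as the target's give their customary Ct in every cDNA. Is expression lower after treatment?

Question 1. When can a late Ct from these islets mislead despite an acceptable IQ?

It can mislead when the RNA is badly degraded, as is expected on culture days 0 and 1. IQ can miss damage that electrophoresis reveals, and a small amount of evidence links such samples to delayed or failed amplification. Poor template may then be read as a scarce transcript.

Question 2. Which observation settles the matter here?

The reference genes appear at their normal raw Ct in the very same cDNA. Their amplicons are comparable in length to the target's and the input is equal, so heavy degradation would have held them back too. The delay belongs to the target alone, and that conclusion owes nothing to IQ.

Question 3. What should the student report?

The standard calculation applies. Subtract the mean reference Ct from the target Ct, then subtract the control value from the treated value, giving ΔΔCt = 3. With near-perfect doubling, relative expression is 2^(−3). The student should report somatostatin mRNA at about one eighth of control.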